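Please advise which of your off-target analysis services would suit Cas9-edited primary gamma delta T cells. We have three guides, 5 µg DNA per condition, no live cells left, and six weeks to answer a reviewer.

The best fit is targeted deep sequencing of candidate sites by multiplex amplicon panel, such as rhAmpSeq, with candidates drawn from computational prediction and a biochemical discovery assay. This needs only purified DNA. GUIDE-seq and DISCOVER-seq require fresh editing in live cells, and standard whole-genome sequencing is too shallow for rare edits in a pool.

I would schedule it as follows, confirming turnaround before shipping:

- In weeks one and two, run CHANGE-seq or a similar assay for each guide with the Cas9 you used. This needs several micrograms of intact, unedited DNA per guide, so don't spend your edited samples on it. Spare DNA from the same donor is best. Other human DNA is acceptable but misses donor-specific sites, so add a variant-aware prediction with CRISPRme.
- In weeks three and four, have the panel made, covering the on-target sites and roughly 20 to 50 candidates per guide. Prioritize strong signals, coding regions and cancer genes.
- In week five, sequence edited and matched unedited samples to at least 10,000 reads per site. Duplicate 100 ng inputs, each about 30,000 haploid genomes, typically support detection around 0.1 to 0.5% and leave most of your DNA untouched.
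- Keep week six for analysis and repeating failed amplicons.

Panel synthesis is the likeliest delay, so order primers for the top predicted sites now and add discovered sites as individual amplicons if necessary. If the reviewer asked only about predicted sites, or discovery cannot be scheduled, sequencing the top 10 to 20 per guide is a reasonable fallback, with that limitation stated. If the guides were delivered together, reserve about 1 µg for ddPCR of translocations between the target sites.

To get started, please send the guide sequences, Cas9 variant, sample list, fluorometric DNA concentrations and the reviewer's exact wording.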